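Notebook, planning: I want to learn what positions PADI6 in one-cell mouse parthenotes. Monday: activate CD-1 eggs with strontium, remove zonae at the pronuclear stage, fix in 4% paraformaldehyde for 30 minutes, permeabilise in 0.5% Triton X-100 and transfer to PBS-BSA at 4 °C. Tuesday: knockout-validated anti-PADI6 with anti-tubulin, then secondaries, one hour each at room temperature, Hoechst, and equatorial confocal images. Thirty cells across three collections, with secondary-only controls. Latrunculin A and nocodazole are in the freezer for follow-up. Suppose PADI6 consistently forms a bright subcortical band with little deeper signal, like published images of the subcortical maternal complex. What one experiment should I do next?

Latrunculin is the tempting next step, since a band beneath the membrane suggests an actin anchor. But that experiment needs the band to show where the protein sits. Knockout validation tells me the antibody recognises PADI6, and the secondary-only wells cover nonspecific edge staining. Neither tells me that antibody reached the middle, and three collections would reproduce an access problem as faithfully as a real pattern.

Could the dark centre be optical? Signal falls with depth, but mouse eggs are fairly transparent, and the rim and centre of an equatorial image are equally far from the coverslip. With crisp pronuclear Hoechst, I would discount that. Triton extraction also seems unlikely to hollow out the cell after thirty minutes in paraformaldehyde.

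The incubations bother me more. An hour suits cultured cells a few micrometres thick, whereas mine are about eighty across, and PADI6 is among their most abundant proteins. Incoming antibody could be captured by the first epitopes it meets, advancing only as those fill. An evenly distributed protein would then appear as a bright shell. PADI6 is also associated with cytoplasmic lattices, which extend through the egg, so an empty interior is suspicious. Good central tubulin staining would not clear this, because each antibody is depleted by its own target. The published rings could have arisen the same way if they came from whole mounts.

So I will cut the cells open before staining. I'll fix one batch as before, keep half as whole mounts and cryosection the rest, then apply the same antibodies and compare radial intensity profiles, using sections through the pronuclei so that I know I am sampling the interior. On a cut face, centre and cortex get equal access. A persistent band would justify looking for an anchor, while signal across the section would mean the staining procedure made the ring. I think the second outcome is considerably more likely, and the drugs can stay frozen until I know.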